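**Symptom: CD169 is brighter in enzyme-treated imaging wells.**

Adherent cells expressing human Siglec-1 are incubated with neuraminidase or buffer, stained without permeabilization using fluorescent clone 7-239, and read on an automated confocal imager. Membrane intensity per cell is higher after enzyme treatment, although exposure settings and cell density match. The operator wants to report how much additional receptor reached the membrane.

**Likely cause:** Receptor already at the membrane has become easier to stain. Neighboring sialic acids mask Siglec-1, plausibly because their dense tethering lets weak ligands obstruct even a nanomolar antibody. Clone 7-239 is sensitive to this masking, whereas 7D2, another ligand-blocking clone, is only slightly affected.

**Remedy:**

1. Prepare matched enzyme and buffer wells, and verify desialylation by reduced MAL-II staining.
2. Titrate 7-239 and 7D2 under both conditions, with one probe per well.
3. For each clone, divide the treated median membrane intensity by the control median, subtracting background from both first.
4. Divide the 7-239 ratio by the 7D2 ratio. A result consistently above one, with little movement in 7D2, indicates unmasking.
5. Check that GM3 liposome binding also increases and that Siglec-1 blockade prevents it.

Base any statement about receptor amount on 7D2. If it also climbs markedly, follow up with surface biotinylation and immunoblotting. This clone difference rests on limited flow cytometry evidence, so establish its size on your own cells and imager.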